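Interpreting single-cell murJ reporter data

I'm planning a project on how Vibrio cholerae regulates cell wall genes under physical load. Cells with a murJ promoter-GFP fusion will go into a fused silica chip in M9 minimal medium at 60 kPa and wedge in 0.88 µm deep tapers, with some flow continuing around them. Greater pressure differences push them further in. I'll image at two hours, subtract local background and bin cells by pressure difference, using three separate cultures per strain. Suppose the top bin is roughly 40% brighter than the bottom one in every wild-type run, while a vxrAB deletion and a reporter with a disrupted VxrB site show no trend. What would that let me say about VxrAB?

My first thought is that a chip is an odd environment, so silica contact, limited nutrients or low oxygen might activate VxrAB without any mechanical signal. To produce this trend, though, such conditions would have to track pressure difference. Every bin shares the same surface, medium and time in the device, and continuing flow and diffusion over micrometres should keep even tightly wedged cells supplied. Low oxygen would also tend to dim GFP. I think a device artefact is unlikely to explain a repeatable 40% rise.

I also wonder whether deformation simply makes cells look brighter. That should affect the deletion and the disrupted-site reporter too, and both are flat. Provided their fluorescence is measurably above background, they argue strongly against an optical effect or a general change in GFP accumulation.

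So I would conclude that increasing mechanical load in this device raises murJ promoter activity, and that the response requires VxrAB and an intact VxrB site, consistent with VxrB acting directly at the promoter. That is good evidence that VxrAB signalling is mechanically responsive. I would stop short of saying that VxrA itself senses force, since it could be detecting a consequence of loading, such as cell wall damage.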